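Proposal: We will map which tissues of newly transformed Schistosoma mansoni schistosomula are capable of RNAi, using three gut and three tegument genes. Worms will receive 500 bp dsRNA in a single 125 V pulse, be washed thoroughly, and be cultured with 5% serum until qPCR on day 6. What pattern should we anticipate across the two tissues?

Review: This design compares responsiveness while allowing only one brief means of entry. If that reaches some sites better than others, differences in dose will pass for differences in biology. Here washing leaves the pulse as that sole means, and you may see about 50% knockdown in tegument but 0–15% in gut. You would wrongly report that the gut is poor at RNAi.

Both tissues can exceed 75% knockdown with soaking alone. Continued contact appears to be the main route for long dsRNA at this stage, probably because it is promptly swallowed.

Please base the map on worms held in 30 µg/ml dsRNA for six days. The published picture is mixed, so check the dependence on delivery by retaining your washed arm, with irrelevant-dsRNA controls for both. A gap that closes on soaking should be attributed to delivery.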